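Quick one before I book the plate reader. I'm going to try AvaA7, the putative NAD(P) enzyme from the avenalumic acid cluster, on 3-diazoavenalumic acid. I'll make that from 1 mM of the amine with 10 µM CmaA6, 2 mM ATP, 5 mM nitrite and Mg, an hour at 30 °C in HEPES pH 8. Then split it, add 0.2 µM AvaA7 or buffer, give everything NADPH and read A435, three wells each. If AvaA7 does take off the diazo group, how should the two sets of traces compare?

I'm thinking first about what the usual dehydrogenase assay assumes: a stable, transparent substrate, so that 340 nm reports only NADPH. These conjugated aromatics absorb there, but 435 nm avoids the problem by following the coloured diazo compound, with little contribution from NADPH or avenalumic acid.

Could NADPH simply strip the diazo group unaided? Aryl diazonium ions can be reduced that way, but this one has an adjacent hydroxyl and should exist mostly as the more stable quinone diazide at pH 8. I'd expect slow background loss, which the buffer wells measure. Clear turnover by only 0.2 µM enzyme would be hard to dismiss as a feeble side reaction, although its importance in cells is a separate question.

CmaA6 is also still present, so could it replenish the substrate? It can only convert leftover amine, equally in both sets, and the deaminated product cannot be diazotized again.

So I expect the traces to start together, with A435 falling clearly faster in the AvaA7 wells as nitrogen is lost and avenalumic acid forms, then levelling off when substrate or NADPH runs out. The buffer wells should stay nearly flat or drift slightly. I'd book the reader, check that the starting absorbance is on scale, and read promptly after adding NADPH.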